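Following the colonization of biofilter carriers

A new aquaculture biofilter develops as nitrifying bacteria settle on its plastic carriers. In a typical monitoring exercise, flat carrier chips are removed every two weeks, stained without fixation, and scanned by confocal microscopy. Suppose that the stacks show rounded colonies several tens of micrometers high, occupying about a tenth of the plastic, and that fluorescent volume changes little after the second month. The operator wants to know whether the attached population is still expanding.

Fluorescent volume represents a colony faithfully only when its interior is visible. Dense colonies may appear as empty shells, probably because stain does not reach the middle. The shortfall is greatest when biomass is highest, and it can conceal severalfold growth. Abundant bare plastic offers no protection, because the cells are packed into the colonies. Nor does agreement among chips, since all are stained alike.

Begin by optimizing staining on the most mature carrier. Raise the concentration or lengthen the incubation until core brightness stops improving, with sterile carriers as background controls.

At each sampling, cut every chip into an imaging portion and an assay portion. Sonicate the latter for about three minutes in filtered, dechlorinated water, then scrape, rinse, and combine the liquids. Use flow cytometry with SYBR Green I for total cells, adding propidium iodide to a second aliquot for intact cells. Intracellular ATP is the total less that in a 0.1 µm filtrate. Convert each result as follows:

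Amount per area = concentration × pooled volume ÷ sampled area.

For the imaging portion, always view the largest colonies in the XZ and YZ planes, because a projection lays the bright cap over any dark core. Then calculate:

Biovolume per area = foreground voxels × voxel volume ÷ imaged area.

When shells are present, this is a minimum estimate. Present it alongside a second value obtained by filling the outlines in every slice, which may also enclose true voids.

The decisive step is comparing the trends. Hollow colonies and constant biovolume, together with rising counts and ATP, point to undermeasurement. The assays should then define growth, while the images describe architecture. An unchecked plateau supports no conclusion.

Neither stronger staining nor filling is an established cure, and both need checking against counts, since cavities and light attenuation also darken cores. Counts have their own errors from incomplete dispersal, sonication injury, and extracellular DNA.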